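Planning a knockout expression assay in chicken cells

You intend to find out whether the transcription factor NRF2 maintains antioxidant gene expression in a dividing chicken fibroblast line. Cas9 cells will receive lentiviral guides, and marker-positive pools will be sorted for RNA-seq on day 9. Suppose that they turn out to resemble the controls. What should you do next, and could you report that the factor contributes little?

Action: Repeat with a day 4 harvest before reporting that. A late sample can miss a real response. In mouse Hoxb8-FL progenitor pools, the Gata3 signature is present on days 3–5 and lost from day 7. Results are not consistent across labs, so treat this as something to test for in chicken cells.

Diagnosis: Sort the same cultures on days 4 and 9, each alongside safe-locus controls, and measure frameshifts by deep sequencing. If the signature and frameshifts both decline, suspect overgrowth by functional cells. If only the signature declines, verify protein loss before proposing compensation.

Is an earlier harvest certain to work? No. It helps under either explanation, but your gene may have no early response to catch. Effects will still be diluted by cells that retain function, and a stable protein may outlast day 4. If both days are flat, assay the protein, and if it lingers in edited cells, collect as soon as it clears.

Decision: Otherwise use day 4, returning to day 9 only if the response is undiminished there.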